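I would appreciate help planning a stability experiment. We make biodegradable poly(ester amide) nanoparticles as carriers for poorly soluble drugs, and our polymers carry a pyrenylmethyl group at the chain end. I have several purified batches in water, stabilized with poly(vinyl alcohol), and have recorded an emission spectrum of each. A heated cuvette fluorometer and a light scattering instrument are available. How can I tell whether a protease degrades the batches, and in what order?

Plan around a rising I_III/I_I ratio. Although these particles can carry hydrophobic drugs, their label reports a water-like value near 0.61 while they are intact. Hydrolysis lifts it to roughly 0.67–0.69, so waiting for the familiar drop would make you miss the event.

1. Excite at 339 nm, scan 350–450 nm, and calculate R = I(387 nm)/I(376 nm), checking the band maxima. Take every reading at one temperature.
2. Measure each intact batch, then a portion kept in 2 mM NaOH for 24 hours at 37 °C. The evidence covers few polymers, so this establishes your own direction and range.
3. Combine about 6.5 µg/mL particles with 167 µg/mL proteinase K at 37 °C. Check that neither enzyme nor base shifts R immediately.
4. Scan every few minutes at first, then regularly until R settles. A rise of 0.03–0.08 from baseline, absent without enzyme, indicates degradation.
5. Order the batches by time to maximum R. It may decline afterwards, which makes endpoints ambiguous.

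Run light scattering alongside at fixed detector settings, because particles remain at the peak. Confirm cleavage by mass spectrometry.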